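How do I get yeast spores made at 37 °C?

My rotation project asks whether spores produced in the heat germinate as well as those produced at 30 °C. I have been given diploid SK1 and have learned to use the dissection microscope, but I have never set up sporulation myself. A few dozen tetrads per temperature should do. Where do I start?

Most people would shake cells in liquid acetate, see hardly any asci, and turn the incubator down. Use solid medium instead, where SK1 should mostly sporulate even at 37 °C. Pellet overnight YPD cultures, resuspend them in a little sterile water, and spread lawns on 2% agar with 1% potassium acetate, 0.1% yeast extract and 0.05% glucose. Wait ten days, treating your 30 °C controls the same way, then look for four-spored asci. How widely this works in other backgrounds is uncertain, so test both formats if you switch strains.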